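Dear student,

A hasty reader, seeing a viral mutant grow worse than its repaired control, blames the edited gene. Yet the stocks may differ at many other sites, picked up during purification and passage, and those differences can create the entire effect.

Worm geneticists risk the opposite error. The stock ceh-17 mutant sleeps about normally around moulting, so the gene looks dispensable, but crossing to wild type uncovers a deficit. In both cases, the rest of the genome shapes what one gene appears to do.

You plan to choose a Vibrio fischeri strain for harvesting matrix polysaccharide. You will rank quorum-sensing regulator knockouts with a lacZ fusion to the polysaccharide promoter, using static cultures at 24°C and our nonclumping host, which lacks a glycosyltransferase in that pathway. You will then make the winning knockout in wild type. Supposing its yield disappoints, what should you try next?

Your ranking is made in one background and applied in another, so it may not transfer. The missing enzyme could inflate an effect, as viral variants do, or hide one, as the worm stock does. For one such regulator, a roughly twofold promoter increase nearly vanishes when the pathway is intact. Your runner-up could be equally misleading.

Because this deletion is deliberate, clearing away stray mutations won't remove its influence. Instead, assay the reporter in wild type, the regulator knockout, the glycosyltransferase mutant and the double mutant, together in static culture. Calculate fold changes and absolute differences in each background, and rerank your candidates using the matrix-intact pairs.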